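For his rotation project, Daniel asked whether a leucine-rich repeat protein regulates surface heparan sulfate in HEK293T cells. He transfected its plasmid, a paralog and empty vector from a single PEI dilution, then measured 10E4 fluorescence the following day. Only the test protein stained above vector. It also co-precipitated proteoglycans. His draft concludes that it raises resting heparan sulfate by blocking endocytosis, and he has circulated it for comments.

The draft lacks a measurement of resting heparan sulfate, because every sample received PEI. This polymer attaches to heparan sulfate proteoglycans and draws them into the cell. A protein that resists this depletion will stain above both vector and paralog even if it does nothing in undisturbed cells. Sharing one PEI dilution cannot reveal that interaction.

The essential revision is to base the conclusion on a delivery method that leaves the signal intact. Daniel should introduce the same three plasmids with Lipofectamine, keep a PEI arm beside them, and add cells that receive nothing. All seven conditions should be harvested in one session without trypsin.

After 10E4 staining, he should judge the two vector samples against untreated cells before looking at his protein. The PEI sample gives the depletion at his dose and timing. The lipid sample should show no change, which needs checking because cationic lipids can also interact with proteoglycans. Should it fail, electroporation or stable inducible expression can take its place.

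Next, he should confirm comparable surface expression in both arms with an antibody that does not bind heparan sulfate. Otherwise, poor delivery could explain a missing effect.

Within each arm, he should divide the test protein's background-subtracted median by the vector's to obtain R. Reagent dependence is log(R with PEI) − log(R with lipid), reported with a confidence interval over independent transfections.

The claim about resting levels can stay if both arms show an increase that surpasses untreated cells. If only the PEI arm responds, approaching the untreated level, he should describe a PEI-dependent effect consistent with protection. Precedent for that interpretation is narrow, and its mechanism is inferred.

Finally, the endocytosis claim must wait for a direct uptake measurement, as shedding or a masked epitope could also dim the controls. Co-precipitation cannot settle it, since proteins can bind proteoglycans without preserving surface staining.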